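"No guides found, so none can work." That is the hasty reading of a prime editing search. The program has looked only beside the short DNA motif that the editing enzyme likes best. A second, weakly recognised motif can sometimes do, on the little evidence available, but those sites were never considered.

Or take a gap in a genome assembly that no fragment seems to bridge. The right fragment may be there, representing a repeated sequence, with a tip borrowed from another copy's surroundings. Insist on a flawless overlap and you refuse it. Both times, a narrow definition of success has been read as proof of absence.

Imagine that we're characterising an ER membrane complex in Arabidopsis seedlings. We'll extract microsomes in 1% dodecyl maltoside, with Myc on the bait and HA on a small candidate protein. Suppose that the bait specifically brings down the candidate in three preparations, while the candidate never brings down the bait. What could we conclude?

We have a case that meets only half of the customary definition. If a whole class of real cases does likewise, repetition will simply reject them again. Two-way recovery is our preferred motif, our flawless overlap, and this protein could be the usable piece that we refuse. Call it a bystander, and we may erase a subunit.

Genuine trypanosome subunits can behave just like this, perhaps because tags are masked or contacts break during capture. Other labs get mixed results, so in plants it's a suspicion to test.

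Membership, then, remains open, and the failed reverse experiment cannot close it. Run candidate and bait on native gels, alongside untagged seedlings, because anti-HA can produce a complex-sized band unaided. Reproducible co-migration, together with our one-way recovery, would justify accepting it. If no candidate band appears, the detergent may have peeled it away from an otherwise assembled complex. Titrate down from 1%, blotting for both proteins, before you move the tag or settle for calling it associated.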